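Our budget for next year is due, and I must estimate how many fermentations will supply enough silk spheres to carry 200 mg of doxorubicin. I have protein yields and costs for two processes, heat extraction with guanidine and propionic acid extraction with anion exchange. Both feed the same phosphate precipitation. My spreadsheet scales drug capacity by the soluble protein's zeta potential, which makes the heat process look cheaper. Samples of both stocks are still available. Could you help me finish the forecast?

First replace the capacity column with loading measured on finished spheres from each process. Scaling by solution charge may pick the wrong winner. Guanidine-free acid extraction can give the less negative protein but spheres about twice as negative, with enough extra doxorubicin capacity to cut the required mass by roughly 40%.

Prepare both sets together, record sphere yield, and check their zeta potentials in 10 mM NaCl. Mix 1 mg portions overnight with 1 ml of drug at 25 µg/ml. The micrograms removed from the liquid give capacity in µg/mg, numerically equal to mg/g. Confirm this under your production loading conditions. Divide 200 mg by that capacity to get grams of spheres, then divide by grams of spheres obtained per fermentation and round up. Because the acid advantage has little replication behind it, verify it on a second batch before promising savings.

Cost one further option if the product must be small and smooth. Ammonium sulfate precipitation, dissolution in guanidine thiocyanate and dialysis should erase the acid route's larger, porous morphology. Give that option its own charge and capacity measurements, as neither can be assumed to carry over.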